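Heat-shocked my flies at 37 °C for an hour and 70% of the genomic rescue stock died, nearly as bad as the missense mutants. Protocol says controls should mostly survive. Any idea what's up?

My first bet is that the shock was harsher than intended, but if wild-type flies survived in the same run, go straight to the rescue itself. A rescue stock can look healthy at 25 °C and still fail under stress.

To tell these apart, run the background strain, mutant and rescue together for 30, 60 and 90 minutes. Use three to five vials of 20 flies per condition, aged three to five days, with sexes separate and at least 24 hours since CO2. Score after 24 hours at 25 °C, since flies in heat coma look dead.

If wild types die too, fix the conditions. An extra degree matters, as do dry air and crowding. Use a circulating water bath with a thermometer in a dummy vial, submerge vials above the bottom of the plug, and include damp filter paper. Let the flies recover in food vials laid on their sides so they don't get stuck. Then choose the duration that leaves about 90% of wild types alive.

If wild types survive, the likeliest cause is too little transgene activity, from its insertion site, missing regulatory DNA or loss from the stock. Confirm it by PCR, check expression before and after heat, and try two copies or another insertion. Next comes a second mutation on the mutant chromosome, which both stocks would share. Put the allele over a deficiency or independent null, and if the transgene now rescues, backcross for five or six generations.

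The missense protein could also interfere with the wild-type protein when hot. That would improve over a deficiency too, so compare the transgene in a fully null background and test plain heterozygotes. Good rescue of the null alongside sensitive heterozygotes suggests interference, in which case a CRISPR-corrected allele is your better control.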